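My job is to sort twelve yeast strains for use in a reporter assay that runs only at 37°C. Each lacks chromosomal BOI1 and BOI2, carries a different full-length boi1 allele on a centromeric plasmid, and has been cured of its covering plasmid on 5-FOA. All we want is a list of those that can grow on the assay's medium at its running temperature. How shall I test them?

Leftover wild-type BOI1 would make everything grow, but the 5-FOA step has dealt with the covering plasmid.

I am scoring growth under a stress that cells can counteract, so a survivor need not be free of defects. Some boi1 mutants fail at 35°C and nevertheless grow at 37°C, possibly because increased PI(4,5)P2 compensates for a poor PH domain. Anyone hunting conditional alleles should screen at 35°C.

Some of my twelve may well recover like that, but it cannot make my list wrong. A strain that grows at 37°C with such help will have the same help during the assay. I'll spot serial dilutions on the assay medium at 37°C beside the parent, include the usual 26°C viability plate, and list those that have grown after two days.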